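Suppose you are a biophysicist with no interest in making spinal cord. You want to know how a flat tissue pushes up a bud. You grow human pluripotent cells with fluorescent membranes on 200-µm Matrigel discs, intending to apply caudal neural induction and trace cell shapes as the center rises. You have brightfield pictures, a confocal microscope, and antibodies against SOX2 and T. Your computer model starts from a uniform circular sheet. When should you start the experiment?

Your model tempts you to wait for a perfect sheet. Wait that long, though, and you will mostly be studying domes. You need to start while the colonies still look unfinished.

So seed aggregates, feed them the following morning, and look that afternoon. Are most discs at least about half covered, with some Matrigel still bare? Then add 10 µM SB431542 and 3 µM CHIR99021, and refresh daily for three days. Are they full? Seed again with fewer cells.

Now, won't the antibodies warn you if you were late? Usually they won't. Confinement puts SOX2 in the middle and T at the margin even in a dome. Fate and shape are separable, so look from the side for a local bud standing on a flat base.

Crowding may upset the balance between outward migration and central tension, but that is unproven. Even the best coverage is uncertain. Try about 50%, 70% and 90% alongside full discs, and measure how often and how high your cells protrude on day three.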